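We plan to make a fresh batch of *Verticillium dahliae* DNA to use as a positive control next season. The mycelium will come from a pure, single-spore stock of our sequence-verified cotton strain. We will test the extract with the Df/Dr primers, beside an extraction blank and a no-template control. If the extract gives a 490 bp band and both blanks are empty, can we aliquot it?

The check you need follows from how the band is produced.

1. A band appears when the primers copy something in the tube. Its position gives the length of the product, and length alone never proves identity.
2. With DNA from pure cultures, Df/Dr can give 490 bp from *Gibellulopsis nigrescens* as well as from *V. dahliae*. This is known from one laboratory and is unexplained.
3. An unknown isolate with that band therefore has more than one possible name. When the name matters, you sequence ITS and place it in a reference tree.
4. Your mycelium comes from a pure stock whose identity already rests on sequence. There is no choice between species left for the gel to make.
5. What remains to be shown is that the new extract amplifies and that the reagents give no product by themselves. The band establishes the first point, and the two empty blanks establish the second.

Your planned check is enough. If the gel looks as you describe, aliquot the DNA and use it without further sequencing.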